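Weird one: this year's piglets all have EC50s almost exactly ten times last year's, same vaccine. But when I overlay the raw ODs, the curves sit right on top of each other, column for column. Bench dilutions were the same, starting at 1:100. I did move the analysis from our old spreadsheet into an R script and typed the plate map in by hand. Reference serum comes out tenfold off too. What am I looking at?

You're almost certainly looking at a tenfold error in the dilution values used by the analysis. The raw curves overlap and the reference has shifted with the samples, so the piglets responded just like last year's.

Print the dilution column that actually goes into the fit, and check these in order:

- The starting dilution in the plate map is probably off by a zero. If you report EC50 as a reciprocal dilution, entering 1000 instead of 100 gives exactly this result. If you report it as a fraction, look for 0.1 instead of 0.01.

- A dilution factor may be applied twice, or in only one of the two analyses. Look for a 1:10 predilution that is already included in the 1:100 but gets multiplied in again, or a change of units if you use concentrations.

- The series may be offset by one step on a log10 scale. With tenfold dilutions, a plate map shifted by one column would do it, as would starting the exponent at 1 instead of 0. With twofold or threefold steps, a one-column shift can't give ten.

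The quickest way to see which analysis is right is to look at the reference curve, find the column where the OD is halfway between the top and bottom plateaus, and work out that well's dilution from your bench notes. The correct EC50 will be close to it. Do this even if you feel sure it's the script, because the error could have been in the spreadsheet all along, in which case last year's values need correcting.

Once it's fixed, run last year's raw ODs through R. They should match the correct spreadsheet values, apart from small differences between fitting routines, and there's no need to repeat any plates. To stop it recurring, generate the dilutions in code, for example 100 * step^(0:11) for twelve columns, and have the script warn you when the reference falls outside its usual range.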